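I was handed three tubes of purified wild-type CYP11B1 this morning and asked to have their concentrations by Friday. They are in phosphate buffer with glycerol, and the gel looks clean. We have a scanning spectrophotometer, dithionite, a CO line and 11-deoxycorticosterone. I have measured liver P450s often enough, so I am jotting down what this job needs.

My usual CO difference assay would read low, because dithionite leaves some CYP11B1 unreduced however much substrate I add. I need Cymal-5 at 5 mM, with the steroid omitted. After dithionite and CO, I'll trust the result only if the absolute spectrum shows full conversion to 448 nm, with no peak lingering at 392 or appearing at 420.

If I can't get that detergent, I'll skip reduction. I'll add 400 µM deoxycorticosterone, check that the spin shift is complete, and calculate µM as A393 × dilution / 0.096 in a 1 cm cell.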